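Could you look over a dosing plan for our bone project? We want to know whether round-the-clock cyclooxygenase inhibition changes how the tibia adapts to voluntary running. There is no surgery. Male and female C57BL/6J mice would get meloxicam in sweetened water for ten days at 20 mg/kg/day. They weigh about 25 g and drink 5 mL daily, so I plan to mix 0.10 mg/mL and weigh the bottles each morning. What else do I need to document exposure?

Your concentration is correct, but I would change the regimen. Bottle weights establish the daily total, while your question requires exposure at every hour.

1. Compare clearance with drinking habits. Mice drink mainly in darkness, and without further intake the fraction of drug remaining is 0.5^(hours ÷ half-life). Meloxicam's mouse half-life of about 2.3 hours leaves 16% after six hours and 3% after twelve. Expect high levels at dawn and very little by evening. Sweetener, fresh bottles and an earlier start cannot close that gap.

2. Do not compensate with more drug. Five days at your proposed dose can already inflame the stomach and intestine. Females in particular may lose a tenth or more of their weight, and some can develop peritonitis.

3. Choose another drug or route with your veterinarian. Carprofen has better support for stable levels in water, although you must confirm that it produces the inhibition you need. Ordinary meloxicam injections suit only brief treatment. A 5 mg/kg subcutaneous dose maintains estimated analgesic levels for about six hours, and frequent repeats risk toxicity.

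4. Pilot the replacement in both sexes. Collect plasma at the ends of the dark and light phases, near the start and finish of treatment. Examine several sites in the stomach and small intestine histologically, since lesions are patchy and occur even in mice that look healthy.

5. Measure what treatment itself does to behavior. Meloxicam may weaken grip, raise temperature by about a degree and temporarily cut running by up to half. Less running would change bone loading directly. Normal nesting and grimace scores do not establish safety.

The meloxicam evidence covers one strain and one oral dose. Its therapeutic range comes from dogs and cats, and tissue effects may outlast plasma levels, so measure tissue prostaglandins late in the light phase before claiming continuous inhibition.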